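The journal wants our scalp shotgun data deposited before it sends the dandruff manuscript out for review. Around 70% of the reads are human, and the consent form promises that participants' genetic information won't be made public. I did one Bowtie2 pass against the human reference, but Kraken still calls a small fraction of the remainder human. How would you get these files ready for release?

I'd run a stricter second removal, verify it, and release only the filtered reads. Residual human calls are normal after one Bowtie2 pass.

1. Trim adapters and poly-G tails with fastp, dropping reads under 50 bases, since untrimmed human reads often escape alignment.
2. Run Bowtie2 with --very-sensitive-local against T2T-CHM13v2.0 plus GRCh38. Keep only pairs with both mates unmapped, using samtools view -f 12 -F 256. Avoid relying on --un-conc, which retains pairs with one human mate.
3. Run Kraken2 with a database containing human and discard pairs called human, then apply NCBI's Human Read Removal Tool.
4. Check the result with a different aligner, such as BWA-MEM, and BLAST a sample of the hits. Remove convincing human matches, and confirm that Malassezia and bacterial counts have barely changed.
5. Rerun your main analysis on the cleaned files, and record versions and read counts for the methods.

Before uploading, get written agreement from your ethics committee or data protection officer, because filtering cannot guarantee that every human read is gone. If they aren't satisfied, use controlled access through EGA or dbGaP, provided the consent permits it.

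Register the project now and ask the editor whether an embargoed deposit will do for review. Never upload the raw files as a placeholder.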